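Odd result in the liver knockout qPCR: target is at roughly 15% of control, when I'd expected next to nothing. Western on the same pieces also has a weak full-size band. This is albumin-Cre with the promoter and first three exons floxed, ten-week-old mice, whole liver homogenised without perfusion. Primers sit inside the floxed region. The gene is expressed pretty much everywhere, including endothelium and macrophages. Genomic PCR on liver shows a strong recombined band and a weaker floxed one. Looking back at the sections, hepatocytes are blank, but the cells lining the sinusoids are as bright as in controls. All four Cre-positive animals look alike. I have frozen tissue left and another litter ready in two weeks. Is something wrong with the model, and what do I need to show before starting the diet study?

Nothing looks wrong with the model. Albumin-Cre spares endothelial and Kupffer cells, which still express your gene and account for the residual RNA, protein and floxed band, with some contribution from blood. Blank hepatocytes beside bright sinusoids are just what you should see.

For the diet study, your existing data plus quantified staining should be enough. Co-stain for the target and HNF4α, scoring a few hundred hepatocytes per mouse, and check an unrelated tissue for recombination. If you want a cleaner number, isolate hepatocytes from the next litter by collagenase perfusion and 50 g spins, then repeat the qPCR and western.

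Go ahead with Cre-negative floxed littermates as controls. Stain again at the endpoint, because diet-induced inflammation can raise whole-liver expression without any failure of deletion.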